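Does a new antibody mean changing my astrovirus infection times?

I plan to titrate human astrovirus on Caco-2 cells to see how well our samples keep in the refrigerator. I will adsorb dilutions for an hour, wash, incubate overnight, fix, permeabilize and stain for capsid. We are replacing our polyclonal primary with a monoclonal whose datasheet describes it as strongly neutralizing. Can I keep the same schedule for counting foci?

Best answer: You can. Antibody choice affects timing when the antibody is put on living cells to stop infection partway through entry. In that kind of experiment, the time an astrovirus needs to become resistant can differ about twofold between antibodies, and a new reagent calls for a new warming curve.

Your monoclonal goes on after fixation. By then the number of infected cells is settled, and its ability to neutralize has nothing to act on.

Treat it as you would any new staining reagent. Try a few dilutions on fixed infected and uninfected wells, and choose one that gives clear foci with little background. Use that dilution for every storage sample. Count wells with well-separated foci, average the replicates, and calculate:

Focus-forming units per mL = mean foci ÷ (inoculum volume in mL × dilution)

Enter the dilution as a fraction, such as 0.001 for a thousandfold dilution. Keep your one-hour adsorption and overnight incubation, and start the storage series.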